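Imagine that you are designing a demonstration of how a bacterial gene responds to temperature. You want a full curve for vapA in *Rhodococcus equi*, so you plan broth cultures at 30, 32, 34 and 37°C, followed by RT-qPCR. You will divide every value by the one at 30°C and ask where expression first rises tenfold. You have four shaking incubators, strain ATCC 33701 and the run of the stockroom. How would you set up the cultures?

Most of us would open one bag of sterile plastic tubes and reason that, since every culture gets the same tube, only temperature matters. The flaw is that some of those tubes switch vapA on at 30°C, right where you need it off. Strongly inducing polypropylene puts the message about 70 times above its level in glass.

Think about what that does to your curve. In glass, the climb from 30°C to 37°C is roughly 200-fold. Start at 70 instead of 1, and that same summit is only about three times higher. You could miss your tenfold threshold altogether, with every pipetting step done perfectly.

So here is what you do. First, grow your starter overnight in glass, at 30°C and pH 7. Second, dilute it into glass tubes, each with 3 mL of brain heart infusion at an OD600 of 0.1. Third, put tubes at each temperature and shake them at 200 rpm for 18 hours. Fourth, extract the RNA, measure normalized vapA, and divide by the 30°C glass value. Repeat with independent starters, and plot the curve.

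Does every plastic misbehave? No, some induce slightly and some not at all. But changing brand or polymer guarantees nothing, and neither does a wash. Perhaps the cells respond to the surface, or perhaps to a residue clinging to it. That part is still open.

If you want to use a particular lot, make it earn its place. Share one starter among at least three of its tubes and three glass ones, all at 30°C, with another glass tube at 37°C as your positive. Run your RT-qPCR at 18 hours. If the plastic matches the cool glass, you may use it, keeping a glass control alongside each time.

For our curve, we will use glass at all four temperatures, and the handout will say so.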